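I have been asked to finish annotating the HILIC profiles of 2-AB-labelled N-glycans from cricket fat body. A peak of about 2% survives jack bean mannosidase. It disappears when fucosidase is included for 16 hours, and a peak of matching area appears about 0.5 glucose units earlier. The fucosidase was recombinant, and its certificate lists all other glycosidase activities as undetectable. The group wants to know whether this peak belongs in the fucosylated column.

Could anything besides fucose removal explain the loss? With bovine kidney fucosidase it could, because trace β-N-acetylglucosaminidase may strip a terminal GlcNAc overnight and let mannosidase consume a glycan that never had fucose. That would call for a separate glucosaminidase digest and a mass check.

This enzyme, though, is recombinant and certified free of that activity, so that route is closed. The product also sits where losing one fucose should put it. I will read the digest normally, enter the peak as fucosylated and take its area from the undigested profile.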